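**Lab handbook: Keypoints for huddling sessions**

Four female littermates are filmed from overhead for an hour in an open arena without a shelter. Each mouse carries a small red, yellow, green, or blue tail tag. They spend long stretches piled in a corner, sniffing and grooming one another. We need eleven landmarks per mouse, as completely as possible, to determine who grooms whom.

1. Create a single-animal DeepLabCut project (`multianimal=False`), even though there are four mice. It predicts every named point. Multi-animal mode drops points while assembling and linking crowded bodies, and extra labeling scarcely repairs this.
2. Define 44 parts, one per mouse and landmark, such as `red_nose` and `yellow_nose`. The names now carry identity. Keep skeleton links within each mouse.
3. Label all four mice by their tags, including many huddles, because the benefit comes mostly during contact.
4. Add about 200 frames per round. Stop when held-out accuracy levels off, since further effort buys little.
5. Score hand-labeled crowded and uncrowded scenes as correct points divided by all ground-truth points, so omissions count. Correct means the right mouse and landmark, within your distance tolerance. Score multi-animal mode too, because the supporting evidence is thin and does not cover newer crowd-specific models.
6. Tally misplaced points, wrong parts, and wrong identities separately, as the first two can increase.
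7. Delete intervals when a mouse has been removed, because it still receives predictions.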